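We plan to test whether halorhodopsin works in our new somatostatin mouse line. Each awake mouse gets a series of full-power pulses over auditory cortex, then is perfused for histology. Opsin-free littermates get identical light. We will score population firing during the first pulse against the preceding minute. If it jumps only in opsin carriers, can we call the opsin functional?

Heating is the obvious worry, but your identically lit littermates cover that.

A maximal exposure also raises the possibility that damage will masquerade as a specific effect. Plant embryos put straight onto an auxin synthesis inhibitor can die, for unknown reasons, and seem developmentally blocked. In cortex, strong interneuron silencing can abolish sensory responses and cause irreversible bursting. Labs' results are mixed, so anyone measuring tuning should titrate from below and check that the original state survives.

But that damage misleads only when the answer depends on normal cortex afterward. Your baseline precedes all light, and you score only the first pulse. Even if that pulse starts the bursting, doing so only in carriers requires a working opsin. Run the series as planned, and yes, call it functional.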